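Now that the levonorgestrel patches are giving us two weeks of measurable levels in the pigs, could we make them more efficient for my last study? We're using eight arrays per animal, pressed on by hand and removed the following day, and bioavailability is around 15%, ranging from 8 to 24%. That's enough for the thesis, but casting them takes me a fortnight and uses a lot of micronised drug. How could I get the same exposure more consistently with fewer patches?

I'd confine the drug to the needle tips, use a spring applicator and try longer wear. Drug in the lower shafts and baseplate mostly leaves with the patch, and hand pressure probably explains much of your spread. Reaching 30% bioavailability would let you use four arrays, provided the drug per array stays the same.

First, assay used patches and skin swabs against unused arrays, and inspect the stubs.

- If drug remains mainly in the bases, cast a small volume of concentrated suspension, centrifuge, recover the excess and dry before adding drug-free backing. This saves drug, but only cuts patch numbers if each tip delivers more.
- If whole needles survive in clusters, insertion is uneven. Apply to clipped, dry, taut skin over a firm site. Without an applicator, try a force gauge at about 30 N per array for 30 seconds.
- If tips are uniformly half dissolved, try 48 hours of wear, since tips rich in poorly soluble drug can need more than a day in living pig skin. Failing that, add a fast-dissolving PVP layer behind them so they detach.

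Compare old and new versions on fresh, full-thickness pig skin, about six arrays each, and rank them by micrograms deposited. Settle wear time and patch number in one or two pigs, since excised skin can overstate delivery and denser tips may change release.

If time is short, keep the formulation and change only the application and, if tips remain, the wear time, which also preserves comparability with your earlier studies. Extra moulds cast from your master will shorten that fortnight either way.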